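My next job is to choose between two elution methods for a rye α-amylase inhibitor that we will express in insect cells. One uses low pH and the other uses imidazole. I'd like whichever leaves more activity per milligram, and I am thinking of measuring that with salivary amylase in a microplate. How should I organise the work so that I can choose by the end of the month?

I need activity before I can compare its loss. Wheat relatives made in Pichia SuperMan5, and wheat CM3 from 293T cells, inhibit neither commercial amylase nor trypsin, so I should check my rye protein for the same problem.

I'll titrate fresh, gently purified material beside native rye inhibitor, with buffer and mock controls. If mine inhibits, amylase stays. If neither does, I'll troubleshoot the assay and reagents. If only the native works, I'll check folding by circular dichroism before changing enzymes. I'll compare elutions once inhibition rises with dose and falls with deliberate damage.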